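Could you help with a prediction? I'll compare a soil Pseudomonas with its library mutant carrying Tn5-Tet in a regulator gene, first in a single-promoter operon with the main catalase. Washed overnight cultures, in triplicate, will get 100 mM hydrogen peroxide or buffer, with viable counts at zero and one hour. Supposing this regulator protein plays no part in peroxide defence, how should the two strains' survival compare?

The mutant will probably survive much worse than the wild type, even though the regulator protein has no role in peroxide defence.

The reason is polarity. The catalase is transcribed from the operon's only promoter, so RNA polymerase must pass through the regulator gene to reach it. A Tn5 insertion places several kilobases of foreign DNA in that path and usually stops most downstream transcription. Your mutant is therefore likely to be short of its main catalase, which washed cells depend on heavily at 100 mM peroxide.

Expect similar counts at time zero and in buffer, but considerably fewer mutant survivors after an hour in peroxide, possibly by orders of magnitude. The size of the gap depends on cell density, other catalases and whether outward transcription from the transposon restores some expression.

That result would mimic a protective role for the regulator. To separate the two explanations, measure catalase activity and complement the mutant with each gene separately. On your supposition, expressing the catalase should restore survival, while the regulator alone should not.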